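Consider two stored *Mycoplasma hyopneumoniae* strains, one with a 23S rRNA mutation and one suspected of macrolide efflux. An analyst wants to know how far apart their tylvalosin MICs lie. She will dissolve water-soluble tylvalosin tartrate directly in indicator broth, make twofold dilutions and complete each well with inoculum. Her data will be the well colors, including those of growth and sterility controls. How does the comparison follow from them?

Growth produces acid, and acid changes the indicator. Once the growth control turns, an unchanged well therefore signals inhibition by something added. With 20 µg/mL reserpine present, that would be ambiguous, since this addition alone inhibits the ATCC 25934 lineage. Here the wells receive neither reserpine nor its solvent, so inhibition can be assigned to tylvalosin, and no reserpine titration is needed.

It follows that each MIC is the lowest concentration preventing the color change. She should read both as usual and divide the higher by the lower to report their fold difference.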